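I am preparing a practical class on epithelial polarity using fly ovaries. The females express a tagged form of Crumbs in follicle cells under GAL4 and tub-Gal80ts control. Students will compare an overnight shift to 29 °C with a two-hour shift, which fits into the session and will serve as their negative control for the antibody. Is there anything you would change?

Use females kept at 18 °C as the negative control. Two hours without repression can already produce tagged protein in solitary cells, which students might dismiss as antibody noise. Examine that sample at high power through the full cell depth, checking any perinuclear puncta with the ER marker Calnexin. If such cells appear, return warmed flies to 18 °C and fix hourly to demonstrate transport in single cells. This behaviour is known from Notch in wing discs, so rehearse it with Crumbs and adjust the warming until labelled cells stand apart.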